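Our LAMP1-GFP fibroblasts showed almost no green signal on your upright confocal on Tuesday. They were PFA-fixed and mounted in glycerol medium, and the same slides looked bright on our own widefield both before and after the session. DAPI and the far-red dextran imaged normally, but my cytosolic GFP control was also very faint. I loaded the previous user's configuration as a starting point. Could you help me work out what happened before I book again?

The likeliest culprit is the green channel in the configuration you inherited. Your slides were still bright afterwards and cytosolic GFP was faint too, which points to the confocal's excitation or detection.

First check that the 488 nm laser is on and assigned to that channel, that the dichroic suits it, and that detection covers roughly 500 to 550 nm. A YFP setup using 514 nm, or a narrowed detection window, would lose much of your signal. Next look for low gain, a strongly negative offset or a nearly closed pinhole. Start around 1 Airy unit, 2 to 5% laser power and 600 to 750 V on a conventional PMT.

You can check most of this before booking by opening Tuesday's raw files and comparing their metadata with a successful GFP image from the same instrument. If the settings match, the 488 laser may have been in standby, or may be failing or misaligned.

Book a short slot and bring your cytosolic GFP slide. Load the default EGFP settings, and if it is still faint, try a green reference slide. If both are dim, ask us to measure the 488 output at the objective. Once it works, save your own configuration.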